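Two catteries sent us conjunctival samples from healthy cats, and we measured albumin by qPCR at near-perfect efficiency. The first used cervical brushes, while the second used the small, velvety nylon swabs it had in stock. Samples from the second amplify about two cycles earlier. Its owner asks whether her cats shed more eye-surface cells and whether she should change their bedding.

Recovered DNA equals available DNA multiplied by device recovery, which combines contact, detachment, retention and release. The biological ratio is therefore 2^ΔCt divided by the device ratio. Assuming that rough brushes collect more gets this correction backwards, since small flocked swabs like hers tend to recover roughly fivefold more from healthy cats. Two cycles means fourfold, which the devices alone could explain. That factor varies too much to serve as an exact correction, so resample both catteries with the same flocked swab and extraction. These results do not justify changing the bedding.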